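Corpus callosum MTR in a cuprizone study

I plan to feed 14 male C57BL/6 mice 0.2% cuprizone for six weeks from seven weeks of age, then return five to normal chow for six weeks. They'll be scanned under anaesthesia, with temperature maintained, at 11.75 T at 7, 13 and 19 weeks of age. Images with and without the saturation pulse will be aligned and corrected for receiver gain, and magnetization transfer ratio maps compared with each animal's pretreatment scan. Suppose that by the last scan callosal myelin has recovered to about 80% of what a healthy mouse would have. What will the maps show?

Your 80% is relative to a healthy 19-week-old mouse, but the maps are relative to the same animal at seven weeks. Callosal myelination is still under way at that age, and MTR tends to rise with it. As a rough estimate, a seven-week callosum might hold 75 to 90% of its 19-week myelin. Recovery to 80% of the adult level would then be about 90 to 105% of baseline, so normal maturation is large enough to hide most or all of the deficit. With every mouse given cuprizone, you have no measure of that rise.

MTR also isn't proportional to myelin, because axons, glia and other macromolecules contribute much of it. If near-complete demyelination lowers MTR by roughly 15 to 30% of its value, a 10% shortfall from baseline lowers it by only about 1.5 to 3%. That would be hard to resolve in five animals, in a thin structure subject to partial volume effects. Residual gliosis could shift it a little further, and gain correction and alignment address none of this.

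I would expect a clear fall in callosal MTR at 13 weeks, strongest in the medial and caudal callosum, followed by a return to about the pretreatment value at 19 weeks, perhaps slightly below or above it. The maps will probably look like complete or nearly complete recovery even though a fifth of the normal myelin is missing. Add age-matched males on normal chow, scanned at all three ages, and compare the changes between groups. Confirm the final deficit with myelin histology or electron microscopy against those controls, since even the correctly matched MTR difference will be modest.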